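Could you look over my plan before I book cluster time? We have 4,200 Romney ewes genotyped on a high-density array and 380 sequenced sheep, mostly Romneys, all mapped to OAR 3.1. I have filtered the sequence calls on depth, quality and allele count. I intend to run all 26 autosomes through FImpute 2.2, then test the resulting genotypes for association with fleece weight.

Add a screen first. Your filters will pass stretches crowded with sequence variants but nearly bare of array markers, and one of these can stop FImpute for an entire chromosome.

1. Tally variants and markers separately in consecutive 1-Mb bins. Mark bins well below the chromosome's median for markers, particularly if variants are high. There is no established threshold.

2. Cut chromosome 10 at 70–74 Mb out of both genotype files and the map, then renumber the markers. This block can halt your version on your assembly, although the evidence is thin, so see whether your tallies single it out.

3. Keep the other marked bins, including the major histocompatibility complex at about 25–28 Mb on chromosome 20, but expect unreliable genotypes there.

4. Should another chromosome stop, drop its worst block and retry before requesting more memory.

5. Split the sequenced Romneys into five groups. Hold each out in turn, reduce it to array markers and impute it. Plot the mean correlation with the true genotypes per bin.

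Treat fleece weight signals in bins under roughly 0.7 as doubtful, and list anything you cut as untested.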